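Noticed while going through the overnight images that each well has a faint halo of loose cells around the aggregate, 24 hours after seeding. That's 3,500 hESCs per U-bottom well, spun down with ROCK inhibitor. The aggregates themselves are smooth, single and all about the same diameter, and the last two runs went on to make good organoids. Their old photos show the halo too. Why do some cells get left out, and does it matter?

That halo is normal, and with smooth, evenly sized aggregates and two good runs that looked the same, you needn't change anything.

Some hESCs are damaged during dissociation or die afterwards, even with ROCK inhibitor, and others fail to make stable E-cadherin contacts in time. As the healthy cells compact, these are left behind, and the curved well keeps them in a ring.

Carry on as scheduled without trying to wash them out, since most will go at the next transfer or medium changes. Keep these images as a reference. If a future run has a much thicker halo with small or ragged aggregates, check viability at seeding, dissociation time and the ROCK inhibitor.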